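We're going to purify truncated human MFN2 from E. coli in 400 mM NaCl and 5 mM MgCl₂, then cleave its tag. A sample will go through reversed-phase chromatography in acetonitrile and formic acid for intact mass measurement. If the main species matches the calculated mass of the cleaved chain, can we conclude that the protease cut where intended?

Your protein comes from cells that supply its ligand, so receiving no addition doesn't make it empty. Indeed, MFN2 prepared in those buffers retains host nucleotide and is mostly dimeric. That would hide much of its response to added GTP, which is why binding studies call for magnesium-free purification in very high salt.

To mislead you, though, the bound nucleotide would have to affect your measurement. Neither it nor the partner subunit is covalently attached, and acid and acetonitrile unfold the protein and separate them. The chain weighs the same whatever it held beforehand.

So yes, a matching mass supports cleavage at the intended site. Keep your buffers and submit the sample.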